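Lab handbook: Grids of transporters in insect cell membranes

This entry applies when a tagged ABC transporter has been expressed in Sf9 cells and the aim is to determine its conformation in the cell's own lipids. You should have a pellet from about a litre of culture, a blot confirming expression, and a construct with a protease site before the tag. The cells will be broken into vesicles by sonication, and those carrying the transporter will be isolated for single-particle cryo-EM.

The step to protect is size exclusion after affinity capture. Vesicles frozen directly from washed resin can give images too noisy to process, probably because of small residual material.

1. Sonicate in 50 mM HEPES pH 7.4 with 300 mM KCl. Stay at 4 °C throughout to limit degradation.
2. Centrifuge for 15 minutes at 12,000g, filter at 0.8 µm, and keep the flowthrough from 10 ml of Q-Sepharose. This removes debris and strongly anionic material.
3. Bind to affinity resin to select tagged vesicles. Binding can include 0.5 mM fluorinated fos-choline-8, well below its critical micelle concentration of about 3 mM. Wash extensively, release with protease, and reserve a little eluate.
4. Concentrate to 0.5 ml in a 100 kDa regenerated-cellulose device, then pellet aggregates at 10,000g for 2 minutes. This cannot replace the column, because contaminants above the cutoff are retained.
5. **Run a Superose 6 Increase 10/300 in elution buffer and pool the void, typically at 8.5–9 ml.** Vesicles bypass the pores that delay proteins and fragments, which can markedly improve contrast and distribution. Save later fractions, as very small vesicles may end up there.
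6. Bring the pool to about 30 µl in a 0.5 ml, 100 kDa device. Hold it on ice and use it immediately, so that it has little time to aggregate.
7. Glow-discharge R1.2/1.3 holey carbon grids for 30 seconds at 15 mA so that they wet evenly.
8. Apply 2.5 µl at 4 °C and 100% humidity, wait 5 seconds, blot for 2–5 seconds and plunge into liquid ethane. Screen blot times and grids with and without ultrathin carbon, since these settings are starting values.
9. Freeze the reserve at the same vesicle concentration and compare micrographs and class averages in comparable ice, because the benefit is not established for every protein. A towering void peak cannot settle the question, since scattering inflates it.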